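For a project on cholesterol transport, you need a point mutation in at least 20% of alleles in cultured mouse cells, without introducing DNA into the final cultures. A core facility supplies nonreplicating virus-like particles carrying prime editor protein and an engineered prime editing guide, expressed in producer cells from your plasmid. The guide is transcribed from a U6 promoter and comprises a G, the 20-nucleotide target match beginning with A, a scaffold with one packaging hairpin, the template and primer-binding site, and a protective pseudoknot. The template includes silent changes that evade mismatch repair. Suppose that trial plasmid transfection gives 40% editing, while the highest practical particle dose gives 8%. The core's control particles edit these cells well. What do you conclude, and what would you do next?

Forty percent by plasmid tells me that the target is accessible and the template can install the edit. The core's control argues against poor particle entry or inactive editor. Mismatch repair has already been addressed, and the pseudoknot should protect the vulnerable 3′ end. A single packaging hairpin might limit loading, but if the control uses the same scaffold, as I would expect, that would not single out my guide.

What did the plasmid trial leave untested? It supplied fresh editor and guide for days, so even a mediocre complex had many attempts. Particles deliver one small, decaying dose. A modest defect in guide activity could be hidden in the first setting and decisive in the second, so I should look for something carried over from plasmid design that costs activity.

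The leading G is a candidate. It is added by convention to help U6 start transcription, and here it makes a 21-nucleotide spacer. From what I know of Cas9, extra 5′ nucleotides can reduce activity at some targets, and that end of the guide sits against the RuvC domain, which makes the nick that prime editing needs. I also know that U6 starts well on A. My target match already begins with A, so the G probably buys little and may slow every delivered complex.

Could removing it backfire? Transcription might fall somewhat or start less precisely, leaving less guide to package. That is a risk, but the change is a single base and preserves the target, template and primer-binding site that already work. Redesigning those would mean a wider search, the dose cannot rise, and plasmid transfection breaks the requirement to avoid DNA.

I am fairly sure that this guide is underperforming under brief, limited delivery, though only moderately confident that the G is responsible or that removing it will reach 20%. I will delete it so that the transcript starts at the spacer's own A, have the core make both versions in parallel, and compare allele editing at matched particle doses.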